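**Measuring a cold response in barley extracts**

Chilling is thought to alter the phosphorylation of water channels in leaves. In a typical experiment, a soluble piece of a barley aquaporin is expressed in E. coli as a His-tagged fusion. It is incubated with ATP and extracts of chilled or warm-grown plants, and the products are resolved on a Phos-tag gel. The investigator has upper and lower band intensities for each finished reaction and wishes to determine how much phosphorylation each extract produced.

Those intensities are interpretable only against a measured starting value. A protein can leave E. coli already phosphorylated despite having no kinase domain, and that phosphate contributes to the upper band. The frequency and extent of this effect are poorly documented, so examine each preparation.

Begin by comparing the purified fusion before and after phosphatase treatment. An upper band that fades with treatment, and appears only when the gel contains Phos-tag, signals prior phosphorylation. In that case, expose the whole preparation to alkaline phosphatase until the band stops declining, watching for precipitation and degradation. Choose an enzyme without a His tag and remove it by nickel-affinity repurification, or it will work against the leaf kinases. Exchange the substrate into assay buffer and inspect it again. Omit dephosphorylation if the kinase needs a priming phosphate.

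Use the same preparation throughout, with one control lacking extract and complete reactions quenched at mixing. For each lane, f = upper/(upper + lower). The extract's net contribution is f(end) − f(zero), and this is the quantity to compare between chilled and warm-grown plants.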